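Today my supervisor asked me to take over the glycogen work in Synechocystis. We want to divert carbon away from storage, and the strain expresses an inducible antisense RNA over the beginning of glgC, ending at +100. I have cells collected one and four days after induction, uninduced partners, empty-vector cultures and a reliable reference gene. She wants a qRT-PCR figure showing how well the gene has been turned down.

First I must anchor one primer inside the covered stretch, near +15, and the other outside it, near +170. Two inside primers would pick up antisense and plasmid. Two downstream primers might report plenty of message even after the paired site has gone.

That second risk rests on sparse, conflicting evidence, so I will test it here with another amplicon at +250 to +370, plus any later cotranscribed genes. A primer pair joining transcribed vector to insert will track the antisense.

Both harvests get DNase treatment and random priming, as the effect could fade by day four. I will plot each amplicon's own 2^(−ΔΔCt), taking ΔCt as target minus reference and ΔΔCt as induced minus uninduced.

Before believing a drop, I need no product from clean plasmid and no inducer effect with empty vector. I also need an equal blend of induced and uninduced RNA, reverse-transcribed together, to give their linear average. Should every glgC signal stay level despite antisense production, I will measure enzyme activity for a translational block.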